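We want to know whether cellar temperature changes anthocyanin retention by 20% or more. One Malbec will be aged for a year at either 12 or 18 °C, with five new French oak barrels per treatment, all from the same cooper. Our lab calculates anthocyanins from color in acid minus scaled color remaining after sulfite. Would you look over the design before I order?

Five per treatment could easily miss that difference. As pigment polymerizes, your subtraction leaves a small remainder whose between-barrel coefficient of variation (CV) can reach 30–50%, even within one cooperage. For 80% power at 5% significance, each treatment needs 2 × (2.8 × CV/20)² barrels, or about 54 at 37%.

Before ordering, run your assay alongside liquid chromatography or the pH-differential assay on individual barrels of similar year-old wine. These alternatives may give only 3–10%, although evidence is thin and the gap unexplained. Size the trial from your chosen assay's measured CV.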